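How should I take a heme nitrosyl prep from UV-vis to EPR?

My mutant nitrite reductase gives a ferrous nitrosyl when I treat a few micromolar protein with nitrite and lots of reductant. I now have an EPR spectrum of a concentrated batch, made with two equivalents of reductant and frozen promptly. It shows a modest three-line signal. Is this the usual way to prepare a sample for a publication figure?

Modest signals arise when the heme sheds NO and the reductant that would restore it runs out. Prompt freezing compounds this, as mutants can require upward of an hour, seemingly because sluggish proximal ligand departure drives an otherwise unfavorable reduction.

Push NO back onto the iron. After 30 minutes of anaerobic reduction at pH 7, add 30 equivalents of the NO donor DEANO from alkaline stock, seal, and wait another hour before freezing. Occupancy can rise two- to threefold, approaching completion. Few proteins have been prepared this way, so count your spins.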